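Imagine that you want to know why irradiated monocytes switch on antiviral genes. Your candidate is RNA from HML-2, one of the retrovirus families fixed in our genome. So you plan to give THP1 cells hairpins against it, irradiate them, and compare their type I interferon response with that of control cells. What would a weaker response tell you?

It would tell you that the hairpins did something. With one such pool, at least, the response does weaken, but HERV9NC, HERVK3 and HERV4 RNA fall along with HML-2. And those hairpins pass a sequence search! Which family mattered? You cannot say.

So go back to your cDNA and measure about five other expressed families, distant ones included, in knockdown and control cells, with and without radiation. If they drop too, write that knocking down several families weakens the response, and leave "HML-2 drives interferon" out of your title.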